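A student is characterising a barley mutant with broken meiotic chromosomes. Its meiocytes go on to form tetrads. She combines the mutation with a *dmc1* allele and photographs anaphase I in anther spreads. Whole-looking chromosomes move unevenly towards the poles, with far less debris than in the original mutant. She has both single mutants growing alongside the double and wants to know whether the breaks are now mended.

**Do her photographs establish repair?**

No. Sisters remain joined at anaphase I, and their cohesion probably keeps broken pieces together.

**What should she score?**

She should examine roughly 50 cells per genotype at anaphase II to early telophase II, after sisters separate. For each of several plants, she divides fragmented cells by cells scored.

**Which outcome would support rescue?**

Fragmentation must stay near the *dmc1* level, with evidence that breaks form. Grain set should also approach that of *dmc1*. Widespread late fragments mean that repair is still defective, however tidy anaphase I looks.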